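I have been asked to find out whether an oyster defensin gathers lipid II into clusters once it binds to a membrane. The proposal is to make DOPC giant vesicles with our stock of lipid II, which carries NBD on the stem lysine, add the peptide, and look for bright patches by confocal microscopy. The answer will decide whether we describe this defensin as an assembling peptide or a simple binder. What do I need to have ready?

I need a plan for evenly fluorescent vesicles, because our stock probe can't tell me what they mean. Plectasin assembles on membranes containing lipid II, yet it shows no clusters with NBD on that lysine. Its clusters appear when the dye is on the lipid tail. That experience comes from plectasin, so I have to test whether it carries over to the oyster peptide.

It won't help to argue that the lysine side chain is dispensable, since plectasin doesn't need it for binding either. The dye might disturb binding or assembly, or it might be dimmed inside assemblies, but neither has been shown.

If the stock gives clear patches only after I add peptide, I have my answer. Otherwise I will do the following.

1. I will arrange custom synthesis of lipid II with NBD at the far end of the isoprenyl tail.
2. I will make two matched sets of DOPC giant vesicles, each with one probe at 0.4 mol%.
3. I will image each set untreated, with the defensin, and with teixobactin as a positive control.
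4. Because the tail probe may differ from native lipid II, I will book atomic force microscopy on membranes with 1% unlabelled lipid II, and on membranes with none, to see whether the peptide itself assembles.

Should only the tail probe show clusters, and force microscopy confirm assembly, I will switch probes. I could then call the lysine result a false negative, though I couldn't say what caused it. Should both probes show similar clusters this time, I will stay with our stock. Should neither show any, both may have failed, so I will wait for the dye-free measurement before writing "simple binder".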